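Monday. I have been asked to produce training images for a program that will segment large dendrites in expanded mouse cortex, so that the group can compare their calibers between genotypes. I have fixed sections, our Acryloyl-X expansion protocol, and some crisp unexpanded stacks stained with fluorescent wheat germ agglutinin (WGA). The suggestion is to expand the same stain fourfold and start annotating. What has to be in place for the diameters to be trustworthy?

Diameters depend on outlines, and outlines depend on label remaining in the gel. I cannot infer that from the crisp stacks. WGA is lysine-poor, so amine anchoring probably leaves much of it free to wash away. I would be teaching the program to guess at broken borders, and our good antibody retention is no reassurance.

So I will begin with biotinylated WGA, wash, and add acrylamide-modified streptavidin while the tissue is still ungelled. That protein becomes part of the polymer and holds the pattern. After another wash come Acryloyl-X, gelation and digestion. Once the protease is washed out, I will fill the remaining streptavidin sites with a biotin-coupled dye, then wash and expand. I must keep free biotin away throughout.

Reports from other groups vary, so I want my own comparison with direct WGA and a no-WGA section before anyone annotates. I will use only depths with continuous borders and divide diameters by the measured expansion factor. Major dendrites are a realistic target, but I will not promise the finest axons.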